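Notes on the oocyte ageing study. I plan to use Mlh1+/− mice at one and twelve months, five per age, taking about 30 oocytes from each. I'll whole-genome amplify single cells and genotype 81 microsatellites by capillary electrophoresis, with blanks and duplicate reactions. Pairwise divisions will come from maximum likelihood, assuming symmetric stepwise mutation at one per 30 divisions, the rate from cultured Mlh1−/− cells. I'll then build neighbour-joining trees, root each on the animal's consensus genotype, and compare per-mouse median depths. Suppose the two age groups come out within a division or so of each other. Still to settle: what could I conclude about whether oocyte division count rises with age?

The mice are Mlh1+/−, but the clock was calibrated in Mlh1−/− cells. One working copy leaves mismatch repair largely intact, so microsatellites in these animals should mutate far more slowly, plausibly by a hundredfold or more.

A modest difference between culture and living tissue would just rescale both ages and leave a trend visible. This difference is large enough to remove most of the signal. At the assumed rate, 81 loci collect about 2.7 mutations per division, so ten extra divisions would add about 27 per oocyte. At a rate roughly a hundred times lower, they would add about 0.3, which my analysis would read as a tenth of a division. An apparent gap of one division could therefore conceal something like a hundred real ones.

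Most oocytes would differ from the consensus at few or no loci, and apparent depths would largely reflect amplification stutter and allele dropout. Those errors should be similar at both ages, making the medians agree. Blanks and duplicates can expose errors but cannot supply missing mutations, and neither can rescaling the rate.

Similar depths would therefore tell me almost nothing about whether division count rises with age. I need Mlh1−/− animals, choosing an older age they can reach given their early tumours, and a dividing tissue such as intestinal epithelium to confirm that the assay detects increasing depth.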